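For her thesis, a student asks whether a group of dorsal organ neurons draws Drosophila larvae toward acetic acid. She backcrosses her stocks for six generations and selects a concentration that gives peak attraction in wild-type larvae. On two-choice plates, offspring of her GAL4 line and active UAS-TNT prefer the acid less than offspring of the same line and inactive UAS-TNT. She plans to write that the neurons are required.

1. Why is her conclusion premature?

The active strain itself may diminish attraction, even when backcrossed and tested at the wild-type optimum. Inactive TNT would miss this. Evidence is limited, so she must test her stocks.

2. How should she choose the concentration?

She should pilot each TNT line without a driver, plus driver with inactive TNT, and adopt the lowest dose attracting all three robustly and alike.

3. What would establish a requirement at that dose?

With all four genotypes run together, silenced larvae must be significantly less attracted than both the driverless active and driver-plus-inactive controls.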